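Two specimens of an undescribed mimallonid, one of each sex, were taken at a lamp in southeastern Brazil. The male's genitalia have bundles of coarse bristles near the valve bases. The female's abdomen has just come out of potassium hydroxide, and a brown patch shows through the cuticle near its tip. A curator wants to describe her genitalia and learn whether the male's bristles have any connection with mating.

**1. What should the curator do before tidying the abdomen, and why?**

She should photograph the tip still retracted, making submerged, focus-stacked dorsal and ventral images, and record the fullness of any pouches. The patch could be loose male setae lodged beside the papillae anales. Brushing or flushing would discard them as dirt, and merely extending the segments could drive most of them out.

**2. How does she then expose the anatomy and identify the material?**

Using a dish and tools kept apart from the male's, she strokes the soft segments slowly rearward, bottling what emerges from each side separately. She repeats the photographs before cleaning or staining. She then compares the setae with both moths' own in length, thickness and shape, and checks the pouches for sockets.

**3. What may she conclude?**

A match to the male's bristles, with no sockets present, suggests transfer during copulation. It does not settle their function or show that the moths are one species. Loss during extension is barely documented, so she should check her two image sets and publish both if anything changed.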